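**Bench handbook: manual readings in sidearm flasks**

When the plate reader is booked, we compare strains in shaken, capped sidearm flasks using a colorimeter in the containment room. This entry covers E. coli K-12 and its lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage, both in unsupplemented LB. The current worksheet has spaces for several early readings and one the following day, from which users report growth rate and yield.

Joining the early readings to the last can make lysis look like poor growth. This lysogen can grow normally, then fall to roughly 10-30% of the parent's final turbidity, apparently through spontaneous induction.

1. Read throughout stationary-phase entry and onward to 24 hours, because sparse readings miss the peak. Report 1 − final/peak.
2. Compare phage-to-chromosome qPCR ratios in the exponential starter and final whole culture for each medium. A large rise with falling turbidity supports induction.
3. Pilot your own flasks and strain, because other aeration conditions and Stx2a phages may behave differently.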